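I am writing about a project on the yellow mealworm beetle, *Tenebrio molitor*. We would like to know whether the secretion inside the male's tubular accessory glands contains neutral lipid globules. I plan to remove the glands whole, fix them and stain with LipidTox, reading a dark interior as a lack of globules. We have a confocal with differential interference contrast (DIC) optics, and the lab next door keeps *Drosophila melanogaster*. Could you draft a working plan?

The most important addition is a set of glands opened before staining. In male accessory glands of the fly *Drosophila willistoni*, LipidTox barely reveals the globules while the organ is intact, yet stains them after puncturing. It is unsettled whether this carries over to beetles. If it does, your plan would miss real globules however many males you dissected.

1. Collect glands from a few mature virgin males. Puncture some with a fine needle and leave the others whole.
2. Prepare *D. melanogaster* male accessory glands in both ways, and carry them through the same solutions as your positive control.
3. Use the fly recipe as a starting point. Fix for 20 minutes in 4% paraformaldehyde, then stain for one hour in LipidTox at 1:50 in phosphate-buffered saline (PBS). Image the interior by confocal microscopy.
4. Inspect the same glands by bright-field and DIC. Make certain that opened ones still contain secretion, because an empty tube tells you nothing. Spheres seen this way are not necessarily lipid. *D. mojavensis* has visible spheres but stains little or not at all even when opened.
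5. If opened glands are dark, open more and stain them, with controls, for one hour in LysoTracker Deep Red at 1:100 in PBS. Its pattern matches that of LipidTox in the flies named here. It checks for a problem with one dye, but cannot itself establish that something is lipid.

Clear LipidTox-stained globules in whole glands are enough to score presence. If they appear only after puncturing, score presence and make puncturing part of your beetle protocol. If retained, exposed secretion is dark with both dyes while the fly control stains, report no detectable neutral lipid structures. If the secretion washes out, the control fails or the dyes conflict, record the result as unknown and repeat the preparation.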